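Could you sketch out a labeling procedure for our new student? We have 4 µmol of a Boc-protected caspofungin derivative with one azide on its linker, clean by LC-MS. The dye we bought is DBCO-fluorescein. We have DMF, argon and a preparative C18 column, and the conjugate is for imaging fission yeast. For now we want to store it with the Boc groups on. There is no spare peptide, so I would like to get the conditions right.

You can simply mix the two partners in the usual way.

With caspofungin, I always check whether the coupling depends on copper. In reactions with terminal alkynes, even the protected peptide can give no product, probably because its hydroxyls and amides hold on to the catalyst. There I would include 2,2′-bipyridine at the outset. Your dye, however, carries DBCO, a strained alkyne that reacts with azides unaided. There is no catalyst to lose, so you need no copper, ascorbate or ligand.

1. Dissolve the peptide in 0.3 mL of DMF, and keep a trace as an LC-MS reference. Make sure it is free of leftover sodium azide, which would consume the dye.
2. Add 6 µmol of freshly dissolved dye in 0.2 mL of DMF. This gives 8 mM peptide and 1.5 equivalents of dye.
3. Stir in the dark at room temperature and sample after two hours. If product is forming but peptide remains, continue overnight.
4. Identify the product before setting up the column. Add the neutral masses of the two partners, and search for the singly and doubly charged ions. The new peptide peak should absorb like the dye, and the starting peptide should be fading. Two close peaks of equal mass are normal, because DBCO gives regioisomers.
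5. Elute from C18 with 10–90% acetonitrile in water containing 0.1% TFA. Freeze-dry promptly, since standing in acid can remove Boc groups.
6. Recheck the mass, and store the solid cold, dry and dark.

If coupling is poor, check that both the dye and the peptide azide are intact. Should you later switch to a copper-catalyzed route, run a small test with and without ligand, as the evidence for needing one is limited and varies among laboratories.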